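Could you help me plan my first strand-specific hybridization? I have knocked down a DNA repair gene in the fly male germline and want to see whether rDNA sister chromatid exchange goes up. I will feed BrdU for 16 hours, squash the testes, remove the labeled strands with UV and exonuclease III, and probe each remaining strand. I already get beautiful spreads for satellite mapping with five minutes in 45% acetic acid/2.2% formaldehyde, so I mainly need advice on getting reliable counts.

Switch your fixative to 13% acetic acid/4% formaldehyde, and keep the time at 4–5 minutes. To make 1 mL, add 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.

Your present mix is fine for heat-denatured satellite mapping, but beautiful spreads can still contain damaged DNA. In your new assay, that much acid can let probes bind regardless of BrdU, most likely because the exonuclease starts at acid-induced breaks in either strand. You could credit the knockdown with false exchanges or overlook real ones.

For your first run, include flies of both genotypes that never ate BrdU, and give their slides every treatment, including UV and digestion. Denature the probes alone. Expect virtually nothing on those slides, and opposite sisters marked on labeled chromosomes that have not exchanged.

If the unlabeled slides glow, suspect fixation first and step the acid down until they stop, checking that you can still read the spreads. Treat 13% as a practical starting point, since it has not been shown to be optimal.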